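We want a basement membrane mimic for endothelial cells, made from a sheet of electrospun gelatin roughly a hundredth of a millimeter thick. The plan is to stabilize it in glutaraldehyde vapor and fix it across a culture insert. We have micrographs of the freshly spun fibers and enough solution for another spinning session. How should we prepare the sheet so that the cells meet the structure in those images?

Start from what lies between the micrograph and the cells. Gelatin must be crosslinked to survive in medium, but vapor from aqueous glutaraldehyde also carries water, which can swell fibers and weld them together. An image taken beforehand cannot establish the final structure.

A useful support would leave the fibers intact, carry them into the insert and then disappear. Polyvinylpyrrolidone (PVP) lacks the amines that glutaraldehyde links, so it remains soluble. Thin gelatin spun onto a much thicker PVP mat retains its fiber shape and width through 60–120 minutes of room-temperature vapor, while the PVP slumps into a brittle film.

One suspicion is that the PVP mops up moisture, though I wouldn't bet much against simple anchoring, or against gelatin managing so brief an exposure alone. That calls for three samples from one session: bare, on foil and on PVP. Give each 90 minutes over 25% glutaraldehyde in its own identical jar, imaging fibers and pores before treatment, afterward and after washing.

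Use bare sheets if they stay fibrous and mount whole. Otherwise, make PVP your first try, mounting dry and soaking it away.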